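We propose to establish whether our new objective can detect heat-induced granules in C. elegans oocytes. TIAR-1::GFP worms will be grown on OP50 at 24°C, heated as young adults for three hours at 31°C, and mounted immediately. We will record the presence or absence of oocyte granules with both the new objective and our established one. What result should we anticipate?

I paused over the culture conditions, because their effects can outlast the move into an assay. Melanoma cells grown crowded, for instance, remain viable yet form tumours poorly, probably through a change in cell state.

Such carryover is likely here. Rearing at 24°C nearly eliminates large granules in the gonad core, which is why core assays require 20°C. To mislead you, however, that loss must affect what you score. You are asking only whether oocyte granules can be seen, and warm-reared worms still make them.

Proceed with rearing at 24°C as written. Expect oocyte granules through the established objective, and judge the new one on those same cells.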